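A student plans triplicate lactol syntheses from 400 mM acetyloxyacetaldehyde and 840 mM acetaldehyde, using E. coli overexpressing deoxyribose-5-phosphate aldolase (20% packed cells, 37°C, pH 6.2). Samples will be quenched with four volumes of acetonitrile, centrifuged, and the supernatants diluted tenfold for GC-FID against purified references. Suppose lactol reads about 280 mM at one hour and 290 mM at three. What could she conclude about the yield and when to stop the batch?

I'll start with the ceiling. Each lactol takes one acetyloxyacetaldehyde and two acetaldehydes, so 400 mM of the former is limiting, with acetaldehyde in only 5% excess. The readings correspond to 70% and about 73%, once the overall fiftyfold dilution is accounted for.

With 20% packed cells, I wonder whether product leaves with the pellet. But the quench gives about 80% acetonitrile, which disrupts membranes, precipitates the enzyme and readily dissolves this small, neutral molecule. The original cell volume is only about 4% of the quenched sample, and the liquid inside it should have much the same concentration as the supernatant. To hide even a tenth of the product, the pellet would have to concentrate it severalfold, and I see little reason for that. Aldehydes can bind to protein, but the lactol is mostly ring-closed and present in large excess over likely binding sites.

The cells could also do chemistry of their own, since their esterases might remove the acetyl group. That would be a real loss of product, though, which GC against the purified reference should correctly register. Mildly acidic pH limits spontaneous hydrolysis, and the steady reading gives no sign of rapid decay.

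Then there is acetaldehyde, which is volatile at 37°C, can condense with itself and can inactivate the aldolase. With so little excess, any of these could account for much of the missing yield. They affect why the reaction levels off, but not how much lactol is there, so I wouldn't equate the plateau with complete conversion.

I think she can report an analytical yield of about 70–73% on acetyloxyacetaldehyde, before isolation, with product formation essentially finished by one hour. Two more hours add only 10 mM, or 2.5 percentage points, which may be within assay scatter. Stopping at about one hour is reasonable under these conditions.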